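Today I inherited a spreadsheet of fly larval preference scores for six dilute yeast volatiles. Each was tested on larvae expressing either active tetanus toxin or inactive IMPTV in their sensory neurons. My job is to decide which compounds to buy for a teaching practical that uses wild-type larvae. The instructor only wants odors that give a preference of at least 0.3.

Applying the cutoff to the IMPTV column could make me reject odors that would work well in class. Inactive toxin can itself dampen attraction, placing larvae between non-expressing and silenced animals, so those scores are possible underestimates. I cannot adjust them, because no general correction factor exists. I will retest each odor at the intended dose, adding larvae of matched background that express neither toxin, and apply the 0.3 cutoff to their mean. For now, compounds below the line stay marked as undecided on my shopping list.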